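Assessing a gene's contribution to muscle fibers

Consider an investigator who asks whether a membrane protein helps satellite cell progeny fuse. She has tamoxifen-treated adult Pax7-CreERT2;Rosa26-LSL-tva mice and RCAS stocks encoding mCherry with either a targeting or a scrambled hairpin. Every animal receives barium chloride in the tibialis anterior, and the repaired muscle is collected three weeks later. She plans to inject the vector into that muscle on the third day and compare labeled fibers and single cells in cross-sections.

Inject the vector locally during regeneration, as planned. RCAS integrates most readily in dividing cells, and satellite cells proliferate vigorously two to three days after injury.

Delivery needs more thought when the question is whether a gene maintains quiescence. Injury then destroys the state being studied, and repeated tail-vein doses of concentrated RCAS offer a way to label cells in untouched muscle. That route has a mixed record across laboratories and needs a pilot count of labeled Pax7+ cells. Here, however, the question concerns fusion during repair, and every muscle is injured by design. There is no resting state to protect.

Give both groups the same injury and matched vector doses on the same day. Confirm infection and knockdown in an early sample. At harvest, fix the muscle promptly and image mCherry, laminin and Pax7. Count labeled fibers and labeled single cells across whole sections, and compare their ratio between groups, treating each mouse as one replicate. Many labeled fibers are normal in regenerated controls. A lower ratio after knockdown is consistent with impaired fusion, although an earlier block in differentiation should also be checked.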